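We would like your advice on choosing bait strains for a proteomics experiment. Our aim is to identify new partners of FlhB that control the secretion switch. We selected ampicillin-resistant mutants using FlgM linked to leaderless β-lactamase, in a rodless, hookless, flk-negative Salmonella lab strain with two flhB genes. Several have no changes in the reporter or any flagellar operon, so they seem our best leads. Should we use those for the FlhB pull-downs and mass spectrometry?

Sequence secY in those leads first. Once a second flhB hides the usual mutants, prl alleles of secY can make up something like half of a collection. They move the unchanged fusion through Sec, so FlhB pull-downs would explain nothing. Confirm by showing that resistance survives a fliP deletion.

Next, inspect fliQ, fliP and fliR in isolates that do need flagellar export, and test whether deleting fliK abolishes their resistance. An impaired pore can let FliK flip the switch without a hook or any new partner. Reserve proteomics for flagellar isolates that remain unexplained.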